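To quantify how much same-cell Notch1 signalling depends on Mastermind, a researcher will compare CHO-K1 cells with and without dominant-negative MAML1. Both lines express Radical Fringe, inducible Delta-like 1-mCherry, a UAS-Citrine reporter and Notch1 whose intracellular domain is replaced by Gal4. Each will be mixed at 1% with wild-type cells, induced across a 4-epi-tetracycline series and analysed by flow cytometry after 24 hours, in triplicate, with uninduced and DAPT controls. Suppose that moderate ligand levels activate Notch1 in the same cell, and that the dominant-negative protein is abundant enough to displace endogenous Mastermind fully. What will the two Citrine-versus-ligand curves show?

Mastermind acts by binding the complex that the Notch intracellular domain forms with CSL on DNA. Dominant-negative MAML1 occupies that site but cannot recruit coactivators, so it blocks transcription of normal Notch targets.

In these cells, however, the intracellular domain has been replaced by Gal4. Ligand binding still triggers ADAM and gamma-secretase cleavage, but the released fragment is a Gal4 activator that binds UAS directly and needs neither CSL nor Mastermind. Even complete displacement of Mastermind therefore leaves the route to Citrine intact. The reporter measures receptor cleavage, and testing Mastermind dependence would require full-length Notch1 with a CSL-driven reporter or an endogenous target gene.

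Both lines should show Citrine rising above the uninduced level at moderate ligand, possibly levelling off or falling at high ligand through cis-inhibition, and DAPT should suppress both responses. Apart from incidental differences between the lines, the two curves will overlap, which says nothing about whether normal same-cell Notch1 signalling needs Mastermind.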